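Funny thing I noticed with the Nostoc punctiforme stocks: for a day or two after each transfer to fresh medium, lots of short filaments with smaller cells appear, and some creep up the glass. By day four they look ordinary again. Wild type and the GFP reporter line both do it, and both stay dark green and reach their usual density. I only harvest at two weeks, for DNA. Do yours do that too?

Those are almost certainly hormogonia, and they're normal for Nostoc punctiforme. They are its short, motile dispersal filaments, and transfer to fresh medium is a classic trigger, through the change in nutrients and light and the dilution of an inhibitor that builds up in older cultures. The cells divide without growing, which is why they look smaller, and the filaments break up and glide, which takes them up the glass. After two or three days they settle and return to vegetative growth, just as you're seeing.

With both lines doing it, staying dark green and reaching their usual density, there's nothing to fix, and it won't affect DNA harvested at two weeks. It's actually a good sign, since stocks passaged for a long time can lose motility. If a ring forms on the glass, just swirl it back in before it dries.

The only time to plan around it is if you start imaging the reporter or collecting RNA, because hormogonia have quite different gene expression and lack heterocysts. In that case, wait until they've reverted and sample at a consistent time after transfer.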